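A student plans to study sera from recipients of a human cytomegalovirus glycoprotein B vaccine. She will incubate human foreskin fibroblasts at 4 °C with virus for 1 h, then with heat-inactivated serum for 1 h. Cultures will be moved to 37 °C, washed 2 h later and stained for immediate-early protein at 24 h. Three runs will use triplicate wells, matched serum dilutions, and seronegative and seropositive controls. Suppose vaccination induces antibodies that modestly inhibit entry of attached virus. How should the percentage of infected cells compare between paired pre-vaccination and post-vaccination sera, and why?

Let's ask what a post-attachment assay needs. It was built around viruses that bind in the cold but enter only on warming, staying exposed to antibody in between. Cytomegalovirus on fibroblasts fits: it attaches to heparan sulfate at 4 °C, while glycoprotein B-driven fusion needs warmth. Serum is still present when we warm the cells, and immediate-early staining at 24 h counts entry before any secondary spread.

Could the cold step exaggerate weak activity? It gives antibody an hour to reach stalled virions, so the size of the effect may differ from that during uninterrupted infection. But cold also slows antibody binding, attachment can hide epitopes, and entry itself still happens at 37 °C. Both members of each pair get identical handling, so a difference still requires vaccine-induced activity against attached virus, which is what we want to measure.

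We should also consider that heat inactivation removes complement, which enhances many glycoprotein B antibodies. That would matter if the activity depended on complement, but we are supposing antibodies that inhibit entry themselves, and IgG survives the treatment.

So we expect a modestly lower percentage of infected cells with post-vaccination serum than with its matched pre-vaccination serum, most clearly at the lowest dilutions, because antibody stops some attached virions from entering. For initially seronegative recipients, pre-vaccination values should resemble the seronegative control.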